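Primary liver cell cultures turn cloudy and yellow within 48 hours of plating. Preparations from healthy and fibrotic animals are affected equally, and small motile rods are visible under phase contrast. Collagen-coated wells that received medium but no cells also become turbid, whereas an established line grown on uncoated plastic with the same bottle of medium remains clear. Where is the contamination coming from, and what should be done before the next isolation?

The contamination is almost certainly coming from the collagen coating step. Coated wells turn turbid without cells, which points away from the animals and perfusion, and the clear cell line shows that the medium is fine. The collagen stock or working solution is likeliest, followed by the diluent or rinse PBS, then the plates or how they are dried and stored.

Discard the affected cultures, all plates from that coating batch and the opened coating reagents, then clean the hood and incubator. Coat new plates with fresh sterile collagen at about 50 µg/mL in filter-sterilized 20 mM acetic acid for an hour, and rinse with newly opened PBS. Don't try to rescue the old stock by filtering it, since collagen clogs the membrane.

Before using another animal, incubate newly coated and uncoated wells with antibiotic-free medium for 72 hours. To identify the culprit, save a little of each old reagent and add it to medium on a separate plate. If the new wells stay clear, go ahead. If they cloud, check the pipettes and plate lot, and use commercially precoated plates meanwhile.

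Keep the new collagen in small aliquots at 4°C, and include a coated, cell-free well with every isolation.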